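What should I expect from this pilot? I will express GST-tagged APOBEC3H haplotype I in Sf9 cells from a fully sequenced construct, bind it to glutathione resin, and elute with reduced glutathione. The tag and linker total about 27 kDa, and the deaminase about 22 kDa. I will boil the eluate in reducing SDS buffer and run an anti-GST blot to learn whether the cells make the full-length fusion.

A frameshift at the junction is the first thing many would ask about, and your sequencing excludes it. You are also examining a sensitive protein after removing it from its resin, which can misrepresent what the cells produced. With this fusion, elution can abolish detectable deamination, for reasons not yet known. To mislead you, though, that loss needs a readout that depends on catalysis. You will be boiling the sample in SDS, and an active molecule and an inactive one of the same length will run together.

Elute and blot as planned, with size markers and a sample from cells lacking the construct. Expect a band near 49 kDa if the whole fusion is made, possibly with some free GST lower down, and read that upper band as full-length expression.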